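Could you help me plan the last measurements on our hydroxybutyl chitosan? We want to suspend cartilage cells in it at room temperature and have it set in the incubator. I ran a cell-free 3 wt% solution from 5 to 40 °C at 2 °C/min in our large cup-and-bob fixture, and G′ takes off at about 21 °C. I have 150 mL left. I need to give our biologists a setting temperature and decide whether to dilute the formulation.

Quoting 21 °C could give your biologists both the wrong temperature and the wrong event, and prompt a needless dilution. A quick ramp can place the rise too low, perhaps because the sensor stays cooler than the sample. The rise may also reflect association in a solution that has yet to gel.

Spend your material first on ramps at 0.2, 0.5 and 1 °C/min, reloading from cold stock each time. Plot those onsets with your existing one against rate, and keep the value where the slow end levels off. If it is still drifting, try 0.1 °C/min.

Put a fine thermocouple in the liquid during one fast ramp. Reports of this effect are inconsistent, and your polymer or sensor may shift things upward instead, so measure the sign yourself.

Next, hold a new portion at temperatures around and above the onset, sweeping 1–30 rad/s at each. The setting temperature is where G″/G′ is the same at every frequency. List any earlier upturn as a pre-gel onset, and only then decide about dilution.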